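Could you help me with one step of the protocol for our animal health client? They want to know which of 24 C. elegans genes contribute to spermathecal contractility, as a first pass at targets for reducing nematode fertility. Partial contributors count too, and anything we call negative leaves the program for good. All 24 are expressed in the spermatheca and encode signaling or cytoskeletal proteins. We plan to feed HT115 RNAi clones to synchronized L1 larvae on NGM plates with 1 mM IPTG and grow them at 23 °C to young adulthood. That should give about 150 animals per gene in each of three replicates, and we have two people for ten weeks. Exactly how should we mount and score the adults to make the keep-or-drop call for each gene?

The quick option is to immobilize our 150 adults in azide and count occupied spermathecae. That works well for severe defects, where embryos stay trapped, but we also need partial contributors. A normal transit takes only minutes, and an animal with slow exit or backflow can still look normal in a snapshot. Reduced oocyte entry could even cancel the extra occupancy from slower exit, while an overactive spermatheca could simply look empty. More animals wouldn't resolve those ambiguities, and brood counts would mix in unrelated fertility defects.

So we need to watch transits, if we can afford to. Six animals per replicate gives 6 × 3 = 18 per gene. With empty vector and a plc-1 positive control, that is 26 × 18 = 468 recordings, or 312 hours at 40 minutes each. Over eight weeks, 312/8 = 39 microscope hours weekly is demanding but feasible for two people, and imaging several animals per session makes room for controls in every batch.

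Let's therefore film every gene. We'll mount live young adults on 5 to 10% agarose pads with 0.1 µm polystyrene beads in M9 under a sealed coverslip, without azide, which stops contraction. We'll record the first ovulation by DIC at 23 °C, at one frame every second or two. Blind to gene, we'll score entry, time from distal valve closure to exit valve opening, exit duration, and any trapping, backflow or severing.

We'll keep genes that shift timing in either direction consistently across replicates, or repeatedly cause abnormal transits beyond controls. I'm fairly confident this will catch moderate contributors that snapshots miss, though very small effects could escape. Because feeding RNAi can fail, we'll drop a gene only when transits are normal and knockdown is confirmed. Borderline results, or animals that never ovulate, leave it unresolved and still in the program.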